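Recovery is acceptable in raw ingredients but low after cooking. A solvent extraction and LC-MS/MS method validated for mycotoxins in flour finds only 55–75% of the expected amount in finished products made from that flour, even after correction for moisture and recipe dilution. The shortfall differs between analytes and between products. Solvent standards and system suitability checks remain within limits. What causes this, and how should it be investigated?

The likeliest explanation is that cooking has converted some toxin into degradation products or matrix-bound forms that your method doesn't measure. However, poorer extraction and ion suppression can give the same shortfall, and neither solvent standards nor a flour validation rules them out.

Check those first because it takes only one batch. Spike each finished product before extraction and, separately, spike its final extract, in triplicate with unspiked controls.

- If the spiked extract reads low against solvent standards, you have ion suppression. Use carbon-13 internal standards, matrix-matched calibration or a five- to tenfold dilution.
- If only the spike added before extraction reads low, the loss is in sample preparation. Check the cleanup step and defat rich products.
- If both recover well, the original toxin could still be trapped in cooked starch or protein, which a fresh spike doesn't mimic. Grind finely, soak in water for 30 minutes and extract twice with acetonitrile, water and acetic acid at a final ratio of 79:20:1. Compare this with amylase and protease digestion, including enzyme blanks. An increase points to trapped or releasable toxin.
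- If the shortfall survives all that, chemical conversion is likely. Cook contaminated and blank flour for several different times, then compare extracts and digests by high-resolution MS.

The pattern between analytes helps you decide where to look. Fumonisins react with sugars and bind to the matrix, and alkaline hydrolysis recovers part of that as hydrolysed fumonisins. Deoxynivalenol forms isoDON and norDONs, while ochratoxin A partly isomerises. Zearalenone is fairly heat stable, so a large loss there suggests an analytical problem. Without high-resolution MS, add the known products to your MRM method.

Use the same homogenised flour lot throughout and grind whole products, since crust and crumb differ. Sample the uncooked dough too, because a shortfall there points to sampling, mixing or fermentation. Report any remaining gap as loss of extractable parent toxin, since it doesn't establish detoxification.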